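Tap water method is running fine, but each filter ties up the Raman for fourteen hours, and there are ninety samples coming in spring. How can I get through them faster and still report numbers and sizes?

I'd target particles from an optical image and shorten each measurement, aiming for three or four hours per filter.

- If you're mapping the whole area, automated particle finding saves most, and the dark-field image supplies sizes. Simply mapping faster can lower counts and sizes, as weak spectra, especially at edges, go unassigned. This varies between labs, so check any map against the image.
- Try 0.5 to 1 s at each particle's centre, repeating only doubtful or unmatched spectra for up to 20 s.
- If you already target particles, measure all those above 50 µm and a random 2,000 or so smaller ones, scaling up by size class. Report the counting uncertainty, since 25 plastic hits give roughly ±40% at 95% confidence.
- If limescale dominates, a dilute acid rinse removes it, but check polyamide recovery.

Before spring, compare counts and sizes against three previous filters, and treat blanks identically. If plastics are too scarce to subsample, queue several complete filters overnight on a multiple holder.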